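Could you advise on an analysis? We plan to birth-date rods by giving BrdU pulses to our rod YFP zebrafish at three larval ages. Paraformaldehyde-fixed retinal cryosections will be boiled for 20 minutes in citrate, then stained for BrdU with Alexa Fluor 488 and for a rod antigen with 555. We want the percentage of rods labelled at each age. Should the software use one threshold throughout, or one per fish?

Either threshold assumes that your preparation has silenced whatever was there before staining. Durable features can ride out conditions that wreck their surroundings. RNA biochemists meet this with the exon junction complex, which grips spliced RNA through detergent washes expected to dislodge it.

For you, lingering YFP would be scored as BrdU in exactly the cells being counted, inflating the percentages and blurring the age differences.

Boiling can leave rod YFP bright even where it quenches GFP. We don't know why, and it varies among labs, so first image unstained sections before and after your retrieval, at the BrdU exposure, next to a boiled non-transgenic sibling section. If the rods remain above background, detect BrdU in far-red and keep green as a rod marker. Then hold acquisition settings constant and set one threshold in the BrdU channel, using no-primary sections from the same reporter line.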